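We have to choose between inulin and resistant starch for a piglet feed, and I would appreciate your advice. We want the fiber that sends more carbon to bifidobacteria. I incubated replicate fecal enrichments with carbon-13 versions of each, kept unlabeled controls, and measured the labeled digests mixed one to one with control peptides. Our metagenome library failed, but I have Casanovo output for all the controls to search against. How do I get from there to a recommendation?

Settle the database first, because it determines who gets credit for the carbon. If you include everything, slightly wrong sequences of the right mass can outcompete real bifidobacterial peptides while passing decoy control. A useful fiber could then look poor, and weeding the results would not recover the lost evidence.

1. Combine the control predictions and admit only those above 0.99. The peptides rescued from competition can outnumber the good ones you drop.
2. Search without cleavage at a 1% false discovery rate, then measure labeling in MetaProSIP.
3. Search from scratch at a few other cutoffs, since 0.99 has little backing in diverse communities. Maximize labeled peptides found in at least two samples and matching credible gut organisms, and use that database for both fibers.
4. Place peptides by lowest common ancestor, with leucine and isoleucine equivalent and three replicated peptides required per taxon. Check unassigned or odd labeled hits by similarity search.

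Then compare bifidobacterial incorporation and labeled peptide signal between fibers, and recommend one only if the replicates agree.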